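A rule for recognising something can stop being exclusive once it leaves the conditions it was built in. I've been reading about LysM-EGFP mice, whose neutrophils normally glow brighter than their monocytes. In established Listeria infection of the spleen, the two largely overlap, and the healthy cutoff mixes them up. It takes independent surface markers to reveal this, since a label cannot vouch for itself.

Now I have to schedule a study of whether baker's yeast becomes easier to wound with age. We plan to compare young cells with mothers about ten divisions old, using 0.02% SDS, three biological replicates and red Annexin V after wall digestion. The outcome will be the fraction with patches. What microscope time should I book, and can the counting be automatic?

I too would be trusting one signal to mean the same thing in two states. "Patch means wound" is my cutoff, and bud scars are my monocytes, since they expose phosphatidylserine in untreated yeast. Each division adds a scar, so old mothers would probably look fragile even if they weren't, in every replicate. The immunologists can fall back on pooling their two populations, but pooling mine would ruin the question.

I'll book enough time for two-channel stacks with Calcofluor white, covering treated and mock cells of both ages, or twelve samples. Any script must recognise shape, rejecting patches on chitin rings and keeping those on chitin spots, where wounds are. I'll check it by eye on the crowded old cells, and see whether their mock patches really lie mostly on rings.

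I also need a session for 15-minute DAPI uptake in undigested cells. Repair seems fast enough to conceal most wounds unless calcium is chelated, so each age gets no addition, SDS, 20 mM EGTA, and both.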